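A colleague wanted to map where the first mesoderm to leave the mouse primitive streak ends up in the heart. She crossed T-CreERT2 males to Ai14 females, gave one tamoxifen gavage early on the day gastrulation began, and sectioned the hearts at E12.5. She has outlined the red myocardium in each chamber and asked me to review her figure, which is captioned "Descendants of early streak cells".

Her driver strengthens while the tamoxifen is still working. Activity lasts at least a day, and T rises within hours, so expect late-derived atria to label about three times as completely as early-derived ventricles. Red therefore cannot mean early. Dosing a day before T appears would give sparse label without assured selectivity. She should dose successive litters later and compare the red fraction of each chamber within each heart. Chambers that lose label first had the earliest departing progenitors. To mark ventricular progenitors directly, she could use Foxa2-CreERT2, which spares atria.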